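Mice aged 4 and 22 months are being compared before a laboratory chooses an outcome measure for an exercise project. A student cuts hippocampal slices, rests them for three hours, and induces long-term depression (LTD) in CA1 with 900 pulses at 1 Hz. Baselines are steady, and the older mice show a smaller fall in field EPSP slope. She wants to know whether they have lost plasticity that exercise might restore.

**Does identical rest establish a loss of capacity?**

No. LTD can take hours after slicing to emerge fully, and longer in aged tissue, so an early gap may close unaided.

**What should she change?**

She should start trains about 5–7 hours after dissection, balancing times across ages, and compare the groups where both have plateaued.

**Can she assume that window suits mice?**

No, because it comes from limited work in rats. She should first plot LTD against hours since dissection for each age and choose a period when neither curve is still climbing.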